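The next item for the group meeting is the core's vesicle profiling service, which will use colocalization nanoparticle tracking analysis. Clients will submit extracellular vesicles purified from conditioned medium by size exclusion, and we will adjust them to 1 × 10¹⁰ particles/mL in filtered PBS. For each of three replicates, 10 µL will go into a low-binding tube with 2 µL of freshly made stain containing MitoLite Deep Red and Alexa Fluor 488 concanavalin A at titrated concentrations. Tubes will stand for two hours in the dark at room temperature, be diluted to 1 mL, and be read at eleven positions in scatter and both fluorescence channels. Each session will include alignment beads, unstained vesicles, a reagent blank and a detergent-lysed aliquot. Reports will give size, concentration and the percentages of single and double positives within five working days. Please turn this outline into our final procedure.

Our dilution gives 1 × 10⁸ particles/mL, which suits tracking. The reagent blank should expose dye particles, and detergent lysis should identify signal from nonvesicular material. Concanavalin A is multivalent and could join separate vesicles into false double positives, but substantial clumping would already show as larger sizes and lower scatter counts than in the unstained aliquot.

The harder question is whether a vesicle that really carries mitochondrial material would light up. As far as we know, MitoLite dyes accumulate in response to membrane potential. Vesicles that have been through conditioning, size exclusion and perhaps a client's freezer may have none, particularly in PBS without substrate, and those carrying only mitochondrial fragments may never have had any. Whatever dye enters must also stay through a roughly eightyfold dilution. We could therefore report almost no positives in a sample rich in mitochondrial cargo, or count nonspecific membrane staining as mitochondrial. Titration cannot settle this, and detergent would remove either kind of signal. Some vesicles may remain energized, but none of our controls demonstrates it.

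Before blaming a dark red channel on the vesicles, we should also ask whether anything else in the tube could darken it. The lectin is there throughout, and we never measure either dye alone. Their different targets give no warning, and it took experimental testing to discover that simultaneous staining can nearly erase MitoLite detection. Giving MitoLite a head start tends to retain most of its signal, although the evidence is narrow.

Our procedure will be to add 1 µL of MitoLite to triplicate 10 µL samples, wait an hour as a starting guess, and add 1 µL of concanavalin A without washing. After another hour in the dark at room temperature, we will dilute to 1 mL and read eleven positions with the planned controls. Before accepting clients, we will split one preparation into single, simultaneous and sequential stains, lengthening the first incubation if sequential counts fall clearly below single counts. Reports will give size, concentration and percentages, stating that MitoLite staining neither proves nor excludes mitochondrial cargo.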